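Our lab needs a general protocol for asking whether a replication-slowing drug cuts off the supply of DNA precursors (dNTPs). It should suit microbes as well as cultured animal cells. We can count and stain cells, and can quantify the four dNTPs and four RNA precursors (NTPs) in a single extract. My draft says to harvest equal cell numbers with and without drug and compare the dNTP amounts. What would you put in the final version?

Build it around NTPs per intact cell, because that figure tells you which comparison to trust.

Your draft could mistake a damaged culture for a starved one. In the archaeon *Sulfolobus solfataricus*, hydroxyurea brings down viability and raw nucleotide amounts, yet dATP, dGTP and dTTP reach about two to three times their usual level relative to NTPs. Automatically dividing by NTPs is unsafe as well. In human cancer lines, methyl methanesulfonate, SN38 and gemcitabine can double or triple major NTPs per cell, enough to halve the ratio for an unchanged dNTP.

I would write these steps:

1. Titrate the drug, and adopt the weakest dose that slows replication. Grow an untreated culture alongside.

2. At harvest, add a dye that crosses only damaged membranes to a sample. Count the unstained cells, and calculate how many intact cells enter each extraction.

3. Record DNA content, because redistribution through the cell cycle can alter average pools.

4. Quantify all eight nucleotides in every extract.

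5. Calculate (ATP + CTP + GTP + UTP) ÷ intact cells for each culture.

6. Where that value is stable, divide each dNTP by the NTP sum and compare with the control. Where it changes in either direction, compare each dNTP per intact cell. Never call a reduced ratio a shortage before looking for an NTP increase.

Repeat this for each new pairing of drug and organism. Which dNTPs rise depends on the system, and different labs have reached different results.

Your original comparison remains valid when the cultures are equally intact and their cells are similar in size. You should also still expect depletion when hydroxyurea inhibits a class I ribonucleotide reductase that the cells rely on to make dNTPs.

Close the protocol with a rule. When any dNTP falls substantially per intact cell, test the reductase directly. When pools are steady or higher, or only one is a little lower, search beyond general precursor starvation.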